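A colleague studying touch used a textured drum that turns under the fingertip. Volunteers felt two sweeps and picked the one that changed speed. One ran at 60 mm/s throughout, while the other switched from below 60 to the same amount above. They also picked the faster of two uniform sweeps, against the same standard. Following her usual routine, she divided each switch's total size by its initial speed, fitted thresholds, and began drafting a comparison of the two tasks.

The comparison needs rescoring. Volunteers could identify the changing sweep by its final speed, which exceeds the steady sweep's by only half the switch. Using the total makes equal tactile sensitivity look roughly 1.4 to 2 times worse, depending on whether people compare changes or endings. Her smaller denominator adds more inflation. She should refit against (v_end − 60)/60 and compare with (v_test − 60)/60 from the uniform sweeps, at matched accuracy. The total can remain as a labelled secondary measure, but a deficit confined to it would not establish poorer speed sensitivity.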